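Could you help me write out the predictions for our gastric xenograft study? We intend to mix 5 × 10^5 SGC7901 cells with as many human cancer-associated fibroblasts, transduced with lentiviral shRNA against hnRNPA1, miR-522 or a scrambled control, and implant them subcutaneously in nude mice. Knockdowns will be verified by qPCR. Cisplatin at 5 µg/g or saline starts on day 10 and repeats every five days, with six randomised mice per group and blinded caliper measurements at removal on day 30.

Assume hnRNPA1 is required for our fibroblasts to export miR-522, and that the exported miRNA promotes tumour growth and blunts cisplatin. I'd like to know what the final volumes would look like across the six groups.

Your predictions depend on the three fibroblast lines differing mainly in how much miR-522 they deliver. Transduction could slow their growth and leave fewer supporting cells, but the scrambled line receives the same virus and handling, so that cost is shared. To mimic your result, the targeting hairpins would have to cause substantial extra cell loss. That is more credible for hnRNPA1, which has broad roles in RNA processing, than for miR-522. It could make the hnRNPA1 tumours somewhat smaller, but would not reverse the ranking. Comparing viability and growth before implantation would help, and agreement between the two knockdowns would support a shared mechanism.

Human fibroblasts also tend to dwindle in xenografts as mouse stroma moves in. They would have to be largely gone by day 10 to have no direct influence on the cisplatin response. Starting at 1:1, you can reasonably expect an early growth advantage and some protection during the first doses, although later fading may narrow the differences.

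On your assumptions, I would expect scrambled plus saline to give the largest tumours, the two knockdowns plus saline to be smaller and similar to each other, and the two knockdowns plus cisplatin to be smallest. Scrambled plus cisplatin should shrink only modestly relative to its saline control, and its position against the untreated knockdowns is not fixed by your hypothesis. As a rough illustration, with scrambled plus saline set at 100%, either knockdown plus saline might reach 55–70%, scrambled plus cisplatin 60–80%, and either knockdown plus cisplatin 15–30%.

The evidence for sensitisation will be a lower cisplatin-to-saline volume ratio within each knockdown, roughly 0.3–0.4 against 0.7 for scrambled in this illustration. Test that as an interaction on log volumes, since slower growth alone could make the combined groups the smallest.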